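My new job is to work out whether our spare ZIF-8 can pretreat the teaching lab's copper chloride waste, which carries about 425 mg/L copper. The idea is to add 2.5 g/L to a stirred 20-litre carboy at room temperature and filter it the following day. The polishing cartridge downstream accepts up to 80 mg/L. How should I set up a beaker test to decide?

The powder will sit in the liquid for many hours, and it isn't necessarily stable there. A solid that changes structure can return some of what it removed, so the liquid may be cleanest partway through treatment. If I stop my beaker after a convenient half hour, I could see copper comfortably below 80 mg/L, approve the scheme, and then overload the cartridge with the next day's filtrate.

ZIF-8 can overshoot in just this way, even when there is sorbent to spare. Its settled copper uptake can be some 20–25% under the 30-minute value, which here would leave over 100 mg/L dissolved. Loose binding and framework collapse are the likely explanation. Since labs disagree about the rebound, I need to look for it in our actual waste.

I'll run three beakers at the carboy's dose, promptly filtering small samples at 10, 20, 30, 45, 60, 90 and 120 minutes, then at 6 and 24 hours. The decision will rest on the late readings, once they agree. If only the early dip meets the limit, I'll reject overnight treatment at this dose and repeat the whole time course for any higher one.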